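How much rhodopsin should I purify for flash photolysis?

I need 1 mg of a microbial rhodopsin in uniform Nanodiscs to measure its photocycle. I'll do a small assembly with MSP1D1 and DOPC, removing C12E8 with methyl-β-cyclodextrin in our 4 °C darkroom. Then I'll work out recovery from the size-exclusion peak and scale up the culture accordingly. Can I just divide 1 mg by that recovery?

Yes, once you have chosen the assembly temperature. This detergent removal gives fewer, less uniform empty DOPC discs when cold, despite the fluid lipid. If loaded discs behave similarly, your pilot would overstate the culture needed. Assemble 100 µl portions for 10 minutes at 4, 20 and 30 °C with cyclodextrin equimolar to detergent. Compare the 280 nm peaks, and check resolubilised photoactivity against starting rhodopsin. Use 30 °C unless cooler matches it or warmth costs activity, in which case take the coolest adequate temperature. Divide 1 mg by the fraction of rhodopsin recovered under that condition.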